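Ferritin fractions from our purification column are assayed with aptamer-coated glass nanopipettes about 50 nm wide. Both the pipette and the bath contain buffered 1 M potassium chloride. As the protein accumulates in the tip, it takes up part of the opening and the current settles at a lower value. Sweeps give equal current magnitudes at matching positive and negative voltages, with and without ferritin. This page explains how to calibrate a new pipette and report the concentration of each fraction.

Use an ordinary conductance calibration. Special care over polarity is needed when a small molecule makes an aptamer layer expand or contract inside a rectifying pore. The resulting changes in charge density and ion permeability then add on the low-current branch and tend to cancel on the high-current branch. Our pipettes conduct equally in both directions and sense a bulky protein by obstruction, so neither polarity hides the response.

1. Equilibrate the pipette in blank buffer until the current is steady. Any remaining drift could be mistaken for binding.

2. Record several blank sweeps from −0.2 to +0.2 V. Fit current against voltage and call the mean slope G₀. Using the slope removes a constant electrode offset, and the repeats establish the noise.

3. Exchange standards and fractions into the same recording buffer, and keep them at one temperature. Salt and temperature both alter conductance without any protein being present.

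4. Measure standards from lowest to highest concentration, allowing the same incubation time for each. This order limits carryover, and fixed timing keeps slow binding comparable.

5. Fit each sweep for G and calculate the blocked fraction, B = 1 − G/G₀. Include both polarities in the fit, since they report the same conductance.

6. Plot B against concentration and mark the range over which it changes steadily. Values on the plateau cannot distinguish concentrations.

7. Rinse until the baseline returns, then measure each fraction with the same timing. Retire a pipette that does not recover, because retained protein biases later readings.

8. Run a scrambled-sequence pipette and a repeat midrange standard. The first reveals nonspecific sticking, and the second reveals a change in sensitivity.

9. Interpolate each result on that pipette's own curve, since tip sizes vary. Dilute and remeasure anything above the working range, and correct the reported concentration for dilution.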